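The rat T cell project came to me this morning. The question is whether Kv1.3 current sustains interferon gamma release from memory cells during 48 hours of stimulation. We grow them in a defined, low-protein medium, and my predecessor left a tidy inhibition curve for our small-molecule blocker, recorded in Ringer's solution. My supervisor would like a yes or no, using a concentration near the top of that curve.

A "no" would mean that the channels were blocked and the cells secreted anyway. Can I vouch for the first half? The curve only covers Ringer's solution. Low protein sounds reassuring, but medium can take away much of a blocker's activity in minutes even when no serum is present. That warning rests on little evidence and may not apply to our compound, so I should measure it before spending primary cells on the main experiment.

I'll use 1, 3, 10 and 30 times the proposed concentration. One set goes into fresh Ringer's, another into our medium for a quarter of an hour in the incubator, and a third onto stimulated cultures for 48 hours. Medium with vehicle alone gets the same handling.

I'll then clamp cells stably expressing Kv1.3, evoke current with well-spaced depolarizing steps, and wash on each sample. For each, block in percent equals 100 × (1 − treated current / drug-free current). The vehicle medium will show whether medium alone changes the current. If activity is already missing from the short incubation, I'll suspect a fast effect of the medium. If more disappears over two days, the compound may be degrading or being depleted.

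The 48-hour samples decide the design. My cytokine titration has to extend to a dose that still shuts down most of the current at that point, and any fall in interferon should track those measurements. If the proposed dose already manages this, I needn't go higher.

For specificity, I want secreting cells that lack Kv1.3 but carry related channels, and they should be unaffected at my maximum dose. I also need a different Kv1.3 blocker, cell counts for normalization, and another secreted protein to reveal a general shutdown.

I'll tell my supervisor now that unchanged interferon without confirmed block would be an inconclusive answer.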